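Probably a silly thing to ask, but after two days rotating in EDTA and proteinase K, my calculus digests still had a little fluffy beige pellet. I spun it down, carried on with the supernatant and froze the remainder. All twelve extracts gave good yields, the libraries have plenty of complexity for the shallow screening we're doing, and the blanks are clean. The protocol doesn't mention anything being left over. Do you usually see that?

Yes, a small fluffy pellet is normal with calculus. EDTA dissolves the mineral, but some organic matrix, bacterial cell wall material and food debris usually remain. Taking the supernatant was right, and with good yields, complex libraries and clean blanks, there's nothing to redo.

For the next batch:

1. Keep the same digestion. A soft, wispy residue generally means decalcification has gone far enough, so a third day is unlikely to add much.

2. Spin for two or three minutes at top speed and leave a few microlitres above the pellet, because carried-over fluff can clog silica columns. If it lifts while you pipette, just spin again.

3. Look at the texture. If you ever get hard, chalky pieces along with a low yield, crush them and give them another night in fresh 0.5 M EDTA and proteinase K. About 1 ml is ample for 5 to 10 mg of calculus.

Keep the frozen pellets at -20°C or colder. They can be re-extracted, with a new blank, if a precious sample later needs more DNA, and they may hold microremains such as phytoliths and starch granules. They're less useful for proteomics after proteinase K, so set aside undigested calculus if that's planned.

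Add a line about the residue to your protocol for the next person, and go ahead with the screening.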